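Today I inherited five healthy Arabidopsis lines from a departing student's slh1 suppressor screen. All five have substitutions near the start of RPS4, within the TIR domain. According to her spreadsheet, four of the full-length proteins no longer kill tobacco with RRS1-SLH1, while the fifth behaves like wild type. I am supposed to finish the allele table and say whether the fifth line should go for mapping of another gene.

These lines come from random mutagenesis, so an RPS4 change could simply be riding along with the true suppressor. Her scores, though, come from flooding leaf cells with both receptors, and under those conditions a faulty TIR domain can still deliver death. I cannot tell yet which explanation fits line five.

I need all five changes in RPS4(1–250)-GFP, expressed in tobacco with nothing to activate it. I'll flank them with the unmutated fragment and plain GFP and look on day three. I'll also redo the whole proteins, once with only RRS1-SLH1 and once with RRS1 and AvrRps4, taking blot samples from everything before collapse.

If a protein accumulates properly but repeatedly kills less in either form, I'll enter it as impaired. That holds for line five even if only its fragment fails.

I don't know how well fragments predict behavior in plants, so mapping can wait for crosses. Stunted, defense-expressing progeny with the rrs1 knockout, and healthy progeny with the double knockout lacking RPS4 too, would pin suppression on this allele.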